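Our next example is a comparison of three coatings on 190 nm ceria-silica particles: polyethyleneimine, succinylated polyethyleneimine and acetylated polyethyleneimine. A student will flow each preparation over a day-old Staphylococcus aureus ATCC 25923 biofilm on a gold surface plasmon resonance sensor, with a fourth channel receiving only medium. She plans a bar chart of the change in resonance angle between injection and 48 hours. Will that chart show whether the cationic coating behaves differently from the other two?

Yes, it will. The angle causes trouble in these biofilms when you ask it for an early answer. For roughly eight hours after injection it falls whatever the coating, and during that period you need the reflectivity at the dip minimum to pick out the cationic particles. But look at when she makes her comparison. By 48 hours, cationic particles have lifted the angle about 2° above its starting value, while the anionic and near-neutral channels have returned to baseline. The ordinary measurement is enough.

Here is how she should carry it out. First, she records scans as the biofilms grow and waits for the signals to level off, which gives her a steady starting point. Second, she fits the dip in each channel at the moment of injection and notes its angle. Third, she introduces the three preparations under matching conditions. A concentration of 100 μg/mL at 37°C and 50 μL/min will work, and the fourth channel gets medium at the same temperature and flow.

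Fourth, at the endpoint, she fits the dips again and calculates Δθ = θ(48 h) − θ(injection) for every channel. Fifth, she subtracts the medium-only Δθ from each of the other three. Pay particular attention to that subtraction, because a living biofilm changes the angle on its own over two days, and she does not want to credit that change to a coating. Finally, she plots the corrected values.

What can she say from the chart? A bar near 2° beside two bars near zero distinguishes the cationic coating and supports accumulation at the base. The small bars say nothing about particles in the upper biofilm, because the plasmon reaches only 300–400 nm from the gold.

Her readout suits her question, so she should go ahead with the 48-hour angle comparison as planned.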